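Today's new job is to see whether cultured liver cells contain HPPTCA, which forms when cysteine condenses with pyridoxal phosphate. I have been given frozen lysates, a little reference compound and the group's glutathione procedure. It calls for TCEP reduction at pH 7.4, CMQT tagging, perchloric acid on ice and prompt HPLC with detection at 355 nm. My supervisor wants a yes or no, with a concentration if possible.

If I copy that procedure, I could report a false negative beside a perfectly good cysteine peak. HPPTCA has no free thiol. It picks up leftover CMQT only in the hours after acidification, presumably as its ring opens, so the ice and the rush both have to go.

I'll reduce 50 µL of lysate as usual, allow five minutes with 10 µL of 0.1 M CMQT, and add 10 µL of 3 M perchloric acid. Then **the tubes will sit at room temperature for five hours**, with no neutralizing or cleanup, before I spin and inject. Calibrators made in pooled lysate get identical handling, with the unspiked signal subtracted.

In plasma the peak levels off by then and persists for at least two days, but that knowledge comes from one group, and cellular glutathione might leave less reagent over. I'll locate my own plateau by injecting spiked lysate each hour and again tomorrow. Before answering yes, I'll also make sure that cysteine, cystine and pyridoxal phosphate separately produce no matching peak.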